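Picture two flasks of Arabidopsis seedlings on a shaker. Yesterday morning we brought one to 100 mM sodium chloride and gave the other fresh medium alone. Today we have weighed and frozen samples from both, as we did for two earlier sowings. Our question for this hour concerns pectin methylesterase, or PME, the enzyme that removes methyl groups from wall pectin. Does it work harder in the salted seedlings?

The standard move is to run both extracts on one pectin plate, and its weakness is that you have just discarded the condition you were studying. Salt seems to speed up the PME a seedling already has. Give both extracts the same surroundings, and you should expect similar halos.

So we make salt a property of the plate. Extract with 500 millimolar potassium chloride, leaving sodium chloride out. Pour one gel plain and another with an extra 100 millimolar sodium chloride. Each extract goes on both, five micrograms of protein in the same volume, beside a boiled control. Leave them overnight at 37 degrees, stain with ruthenium red, and compare each extract with itself. A bigger halo on salt means direct stimulation.

Did that happen in the seedling? Ask its walls. Blot their pectin and probe with 2F4, an antibody for de-esterified stretches. Look for a rise with salt that shrinks when the plants also receive a PME inhibitor. Even then, you are inferring activation in the plant, and you haven't shown that it is specific to sodium.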